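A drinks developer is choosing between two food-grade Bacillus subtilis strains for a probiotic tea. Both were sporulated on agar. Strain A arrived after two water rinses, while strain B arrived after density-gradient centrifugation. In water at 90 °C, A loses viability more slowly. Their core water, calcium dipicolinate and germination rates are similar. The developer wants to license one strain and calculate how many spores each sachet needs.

Question 1: Do these curves justify licensing A?

Answer: They do not, because strain and cleanup differ together. Lightly rinsed spores, especially from plates, survive wet heat better than purified spores of the very same harvest. A's advantage could disappear with equal cleaning. The similar spore properties offer no reassurance, since all three can remain steady as purification reduces resistance.

Question 2: What comparison would support a choice?

Answer: Grow at least two independent harvests of each strain and clean them all by the intended factory procedure. Equalize counts, cold storage and preheating, then measure survival over time in tea at brewing temperature. Knowledge of the purity effect comes largely from dense aqueous suspensions of a few strains, so its size in tea needs testing.

Question 3: How should the sachet dose be calculated?

Answer: Read the log reduction, L, at the brewing time directly from the curve for factory-purity spores. The starting dose is the desired live count × 10^L, plus allowances for batch variation and storage. Remeasure L if manufacturing changes the washing, because cleaner spores could leave the drink underdosed.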